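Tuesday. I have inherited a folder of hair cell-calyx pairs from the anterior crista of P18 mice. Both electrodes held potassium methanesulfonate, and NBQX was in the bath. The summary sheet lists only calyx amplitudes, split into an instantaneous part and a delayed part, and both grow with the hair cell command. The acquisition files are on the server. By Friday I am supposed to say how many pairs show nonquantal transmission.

Counting every responder would include any pair whose hair cell seal had gone, leaving the electrode to eject K+ onto the calyx with each depolarization. NBQX would not stop that.

I need the server files. For each scored sweep, I will look at the uncorrected presynaptic channel for membrane capacitance and voltage-activated currents with tails. If it behaves like a plain resistor, that sweep is out. I will also flag equal on and off calyx jumps, and delayed components sharing the time constant of the calyx's own test pulse. Pairs missing their presynaptic channel stay unconfirmed.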